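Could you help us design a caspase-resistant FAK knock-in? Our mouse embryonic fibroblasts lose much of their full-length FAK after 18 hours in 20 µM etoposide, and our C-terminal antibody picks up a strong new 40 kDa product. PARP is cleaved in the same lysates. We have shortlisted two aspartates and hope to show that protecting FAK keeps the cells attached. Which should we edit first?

Hold both edits until you know that the product comes from FAK protein. Etoposide can switch on an internal promoter for FRNK, a 40 kDa protein matching FAK's C-terminus, while FAK disappears by another route. PARP cleavage fits that explanation too, and neither edit would stop FRNK being made.

First disrupt an upstream FAK exon, leaving the FRNK transcription unit intact. Verify that FAK is gone, then repeat your treatment beside parental cells. If the band still rises, pursue new synthesis. If it requires FAK and QVD-OPh blocks it, return to your aspartates.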